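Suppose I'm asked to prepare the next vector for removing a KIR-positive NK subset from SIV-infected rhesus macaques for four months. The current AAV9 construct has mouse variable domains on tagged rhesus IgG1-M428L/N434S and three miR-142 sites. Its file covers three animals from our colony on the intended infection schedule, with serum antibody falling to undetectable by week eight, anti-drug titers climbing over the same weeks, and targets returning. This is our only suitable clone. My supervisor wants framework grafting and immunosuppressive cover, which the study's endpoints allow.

Curves like these arise when muscle makes the antibody and the animal then mounts a response that removes it from circulation. Antibody appears, anti-drug antibodies (ADA) climb, and the target cells recover as exposure ends.

Grafting and drugs can be wasted effort when they are chosen merely because the variable domains come from a mouse. Some simple chimeras last for months, and a small ADA rise with stable serum antibody would not justify a rebuild. Here, though, the file describes this exact construct in comparable animals with the right infection status, and the antibody is lost as ADA rises. That settles the choice. I don't need to know which part of the molecule provokes the response, and repeating the same construct would add nothing.

I'll do the job as requested.

1. I'll graft the complementarity-determining regions onto closely matched rhesus frameworks, retaining the mouse framework residues needed for binding, and choose the variant that best preserves affinity in the usual way.
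2. I'll keep the rhesus IgG1 backbone, its half-life substitutions, the tag and the miR-142 sites. Then I'll package the best-expressing chain combination in AAV9.
3. I'll arrange the immunosuppressive regimen with our veterinarians. Even rhesus-derived antibodies can attract ADA, so pairing drugs with the graft is reasonable. Controls will get the same regimen.
4. I'll enroll new AAV9-seronegative animals whose allotypes all bind the antibody, since the earlier recipients have already been exposed to the capsid.
5. I'll give 3 × 10^12 genome copies/kg in PBS across six 0.5 mL sites, two apiece in deltoid, quadriceps and biceps, and collect our normal serum and cell-count samples.

My supervisor's plan fits the data, so I'll send the variable regions off for grafting and draft the drug protocol.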